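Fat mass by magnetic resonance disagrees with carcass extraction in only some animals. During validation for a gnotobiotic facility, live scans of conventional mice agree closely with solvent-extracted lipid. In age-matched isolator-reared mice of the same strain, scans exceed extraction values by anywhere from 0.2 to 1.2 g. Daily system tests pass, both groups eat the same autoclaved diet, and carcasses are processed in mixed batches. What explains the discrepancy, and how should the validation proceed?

The likeliest cause is the enlarged caecum of germ-free or minimally colonised mice. It holds a variable amount of fluid, mucus and digesta, often several grams, and the scanner can assign an inconsistent share of that signal to fat. Daily tests on an oil standard would not detect this.

First plot the discrepancy against full caecal weight, if recorded. Then take five or six mice per group and scan each alive, immediately after culling, and after ligating and removing the caecum. Keep carcasses near body temperature, since cooling alters readings. Scan the caecum alone if it is within the instrument's range, and extract its lipid separately. A fall in scanned fat that exceeds caecal lipid supports the explanation. Treat caecum-free scans as diagnostic only, since removal can itself raise fat readings. Check for this in your conventional mice.

If the gap remains, also check carcass preparation. Discarding an enlarged gut can take extra mesenteric fat with it, while retaining it can leave samples too wet to extract fully. Keep the mesentery, dry to constant weight and re-extract a few residues.

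Validate each microbial status separately, using Bland-Altman bias and limits of agreement. Avoid a fixed correction, because the error varies sixfold. If the caecum is responsible, compare groups by extraction or by fat depot weights, dissected blind after someone else has removed the caecum. Report live scans as secondary, with their measured uncertainty. Record caecal weight routinely, as its contents also inflate lean mass and body weight, though correcting those leaves the fat reading wrong.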